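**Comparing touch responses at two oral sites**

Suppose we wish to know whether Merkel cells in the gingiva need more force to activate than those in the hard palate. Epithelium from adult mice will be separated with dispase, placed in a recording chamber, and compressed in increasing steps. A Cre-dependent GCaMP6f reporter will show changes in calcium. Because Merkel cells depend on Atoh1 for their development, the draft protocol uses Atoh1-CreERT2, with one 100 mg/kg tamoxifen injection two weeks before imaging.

The choice of driver matters more than any later step. With the drafted protocol, only about a tenth of the labeled area stains for keratin 8 (K8), the marker of mature Merkel cells, and about two thirds of Merkel cells remain unlabeled. The extra label may represent descendants of Atoh1-expressing progenitors or leaky recombination, but neither explanation is proven.

A response to pressure does not resolve the ambiguity. Irregular labeled patches often respond, and non-Merkel epithelial cells produce calcium waves even in mice that lack Merkel cells. These responders are probably keratinocytes. The comparison should therefore proceed as follows.

1. Cross VGLUT3-Cre to Rosa26-GCaMP6f. In palate, this labels about nine in ten Merkel cells, and nearly every labeled cell is K8-positive. Merkel cell afferents are also labeled, so keep fibers out of the measurements.

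2. Stain whole mounts from both sites for GFP and K8. Whenever an inducible driver is being assessed, include an uninjected littermate to reveal label that arises without tamoxifen.

3. Divide the number of cells positive for both markers by the number positive for GFP, using areas where boundaries are indistinct. Score palatal cells, clustered gingival cells and scattered gingival cells separately. About 90% is a reasonable pass mark for each.

4. In gingival recordings, count only clustered cells. These are nearly all K8-positive, whereas about three quarters of the scattered cells are negative. Both groups respond at similar thresholds, so sensitivity cannot separate them.

5. Outline individual cell bodies about 9–12 µm wide, and exclude those whose signal never recovers. Do not assume that such outlining would rescue recordings made with Atoh1-CreERT2.

Finally, find the lowest force that activates each retained cell. Compare the two sites using only cells that are confirmed as K8-positive or belong to a population that passed the staining check.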